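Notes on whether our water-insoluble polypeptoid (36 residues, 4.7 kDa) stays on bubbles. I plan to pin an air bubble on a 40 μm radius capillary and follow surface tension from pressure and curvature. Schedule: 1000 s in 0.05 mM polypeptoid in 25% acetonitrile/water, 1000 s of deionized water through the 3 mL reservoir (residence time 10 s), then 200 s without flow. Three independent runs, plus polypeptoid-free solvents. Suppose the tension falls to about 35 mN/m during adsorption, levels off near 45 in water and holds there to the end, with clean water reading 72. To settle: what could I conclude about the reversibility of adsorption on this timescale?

The rinse lasts 100 residence times, which matters because leftover dissolved polypeptoid could keep the tension low even if adsorption were reversible. Ideal mixing dilutes a millionfold in roughly 140 s, so even much poorer exchange would leave a negligible concentration by 1000 s. A freely desorbing layer would drift toward 72 mN/m during flow, and any significant resupply from the walls would lower the tension once flow stopped. The steady plateau shows neither.

I could conclude that an adsorbed layer remains, effectively irreversibly bound in water over these 1200 s, with a surface pressure near 27 mN/m. The rise from 35 to 45 is consistent with acetonitrile removal and need not mean polymer loss.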